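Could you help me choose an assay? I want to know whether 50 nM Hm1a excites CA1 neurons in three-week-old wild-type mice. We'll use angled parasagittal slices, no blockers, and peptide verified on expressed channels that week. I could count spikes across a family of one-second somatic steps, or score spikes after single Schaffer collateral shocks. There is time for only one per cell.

Most people would worry first about dead peptide, but your channel test covers that.

Your options differ in how much of the system the signal crosses. Whenever a probe skips a stage that boosts ordinary input, altered boosting can go unseen. Current delivered to the soma probably skips such a stage in the dendrites, whereas a synaptic potential travels through it and, if poised at threshold, needs only a few extra millivolts to fire the cell. The steps could therefore give overlapping firing curves and persuade you that an effective drug does nothing.

Choose the shocks. Hold each cell near −60 mV with no more than 50 pA, and find an intensity at which ten stimuli at 1 Hz give four to six spikes. Leave that setting alone while Hm1a washes in, then repeat. Your outcome is the change in spike probability, averaged across cells and compared with time-matched vehicle.

Keep the blockers out, and don't treat pyramidal cells as a negative control. Even with inhibition working, their spike probability rises, as does that of oriens interneurons.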